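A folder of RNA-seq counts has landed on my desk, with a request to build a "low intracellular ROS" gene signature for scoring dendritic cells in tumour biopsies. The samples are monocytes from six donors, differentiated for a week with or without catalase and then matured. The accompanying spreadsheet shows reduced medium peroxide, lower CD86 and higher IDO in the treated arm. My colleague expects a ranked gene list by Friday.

Ranking genes is easy, but the label worries me. We only know that peroxide fell outside the cells. After a week with catalase, their internal oxidant signal can be higher by half or more, apparently because they step up production. If that happened here, every biopsy score would be read backwards.

That response is not widely established, so I can't simply flip the label either. I need repeat cultures, with Amplex UltraRed and peroxidase on the medium and CellROX on the matching cells. I'll subtract each arm's unstained median and take the treated/untreated ratio within each donor.

Next I need to know which genes follow the internal signal. I'll request both arms with vehicle or MitoQ, starting near 20 nM and confirming that fluorescence drops while the cells stay healthy. Catalase responses that MitoQ reverses are candidates for increased intracellular oxidants. Those it imitates or strengthens are candidates for oxidant loss. Neither set can be called H₂O₂-specific from CellROX.

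Friday's list will go out as "response to prolonged catalase", and redox scoring of the biopsies will wait.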